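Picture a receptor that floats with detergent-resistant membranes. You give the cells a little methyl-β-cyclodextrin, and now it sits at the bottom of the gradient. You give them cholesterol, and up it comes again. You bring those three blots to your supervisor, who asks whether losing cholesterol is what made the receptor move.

Most of you would reach for a cholesterol kit. But that reading can stay flat while cyclodextrin carries off phosphatidylcholine and sphingolipids. And your rescue? Added cholesterol might simply be making up for them. So measure all three classes in every condition, per milligram of protein, and take one minus treated over vehicle for each. Blame cholesterol when it alone drops and replacing it brings both lipid and receptor back to baseline. Until then, you have a cyclodextrin-sensitive effect that cholesterol loading reverses. Different labs see different losses, so find out what your cells lose.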